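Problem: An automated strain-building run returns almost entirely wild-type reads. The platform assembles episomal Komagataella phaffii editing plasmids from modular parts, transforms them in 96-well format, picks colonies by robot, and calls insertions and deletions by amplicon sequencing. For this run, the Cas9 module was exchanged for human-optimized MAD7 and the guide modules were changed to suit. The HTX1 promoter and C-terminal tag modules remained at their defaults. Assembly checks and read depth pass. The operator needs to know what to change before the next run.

Check the default tag module first. If it contains the SV40 nuclear localization signal, it is the leading suspect. SV40 serves Cas9 well in this yeast but usually leaves human-codon MAD7 nearly inactive. Deeper sequencing cannot recover edits that never happened. Modular assembly also encourages treating gene and tag as independent parts, although the performance of each depends on the other.

1. Build full-length MAD7 without its stop codon, followed in frame by the K. phaffii Set7 signal and a stop codon. Remove SV40, since the effect of keeping both is unknown.
2. Use the exact DNA of a human-optimized gene validated with Set7, and disable reoptimization in the ordering software. Genes encoding the same protein can differ severalfold in editing. If no validated version is available, compare several or use the developer's E. coli-optimized gene. Do not attach Set7 to a host-optimized gene by default, because that pairing can fail completely.
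3. Choose the guide scaffold that the developer designates for E. coli, flanked by ribozymes. This has a smaller effect than the first two choices.
4. Pilot each pair against GUT1 with an empty-vector control. Have the robot pick 40–70 colonies without selecting by size, score poor growth on glycerol, and sequence several. If editing stays low, revisit the gene and signal as well as the guide. If transformants are scarce, suspect toxicity.
5. Register the successful gene and signal as one locked part.
6. Set the picking depth from the measured edited fraction p. The chance of at least one mutant among n colonies is 1 − (1 − p)^n, so five picks give about 97% when p is 0.5.

These preferences are based on one locus in one vector system, so repeat the pilot whenever the promoter or backbone changes. Allow several guides per new target, and prefer Cas9 where licensing and target sites permit.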